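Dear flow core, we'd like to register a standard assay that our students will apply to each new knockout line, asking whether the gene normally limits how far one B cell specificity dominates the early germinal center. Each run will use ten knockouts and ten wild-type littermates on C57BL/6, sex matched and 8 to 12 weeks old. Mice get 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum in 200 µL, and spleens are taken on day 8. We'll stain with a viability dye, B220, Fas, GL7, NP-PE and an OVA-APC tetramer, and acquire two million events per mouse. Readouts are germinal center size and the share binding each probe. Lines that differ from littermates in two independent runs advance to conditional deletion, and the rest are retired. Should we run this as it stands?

The first place the result gets shaped is the immunogen. NP is coupled to lysines, and ovalbumin has only about twenty, so NP19-OVA carries a dense hapten array on a heavily modified surface. That favors NP-specific B cells and may mask native OVA epitopes. Carrier peptides should still recruit T cell help, so germinal center formation itself is not a concern.

The responding cells then compete for entry. C57BL/6 mice mount a strong, stereotyped NP response, and at day 8 it typically far outweighs the response to native OVA. Losing a gene that limits dominance should push the balance further in that same direction. If wild types already have a high NP share and barely detectable OVA binding, a real effect could have little room to appear. Some activated cells will become plasmablasts instead and leave the gate, but that is acceptable for a question specifically about germinal centers.

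At staining, cells that recognize PE, APC or streptavidin should be rare, since the mice never received those proteins, although even slight background matters if OVA binders are scarce. Cells recognizing altered OVA, or binding too weakly to hold a probe, will fall among the double negatives. That fraction therefore cannot be assumed to represent competitors that NP cells could displace.

At acquisition, two million events should give ample germinal center cells, and ten matched littermates per group is reasonable. Neither those numbers nor a second run would fix a compressed baseline, however. Both runs could agree on no difference and retire a relevant line, and germinal center size would not necessarily flag the loss.

The assay should not be registered unchanged yet. Run one small wild-type pilot comparing NP19-OVA with a lightly substituted conjugate, such as NP5-OVA, and adopt whichever leaves OVA binders clearly above background and the NP share room to rise. Confidence is high that the present design favors NP, while saturation remains a risk for the pilot to settle.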